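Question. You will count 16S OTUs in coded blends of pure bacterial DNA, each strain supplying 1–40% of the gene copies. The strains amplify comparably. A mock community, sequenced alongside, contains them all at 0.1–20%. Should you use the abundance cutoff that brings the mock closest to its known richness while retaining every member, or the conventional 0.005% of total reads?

Model answer. The first option tunes a rejection rule on a standard and transfers it to unknowns. Such rules lose true cases when the unknowns contain weaker ones than the standard does. That is why a cutoff raised to correct an even mock can strip rare organisms from natural samples.

Here, however, the standard is the harder test. Its scarcest member is at 0.1%, tenfold below anything in the blends, and amplification is comparable. A threshold that spares that member will spare theirs.

I would therefore calibrate on the mock, express the cutoff as a fraction of each sample's reads, and count the OTUs that pass in each blend.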